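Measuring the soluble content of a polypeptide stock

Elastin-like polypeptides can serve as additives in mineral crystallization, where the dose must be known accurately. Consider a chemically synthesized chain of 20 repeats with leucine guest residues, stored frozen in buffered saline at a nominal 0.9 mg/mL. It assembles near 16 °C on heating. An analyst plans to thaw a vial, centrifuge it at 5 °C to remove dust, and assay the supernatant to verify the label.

A hurried assay could report an underfilled vial when the missing polypeptide is actually at the bottom of the centrifuge tube. Concentrated stocks may emerge from the freezer already aggregated. Although long leucine chains dissolve on cooling, short ones can remain assembled far below the temperature at which they came together, particularly above about 0.4 mg/mL. Working at 5 °C therefore does not guarantee a solution.

Thaw the vial on ice and keep it there, since room temperature exceeds its transition. Before centrifuging, sonicate it in an ice-filled bath for 30 minutes, renewing the ice as necessary. Next, examine an unspun portion by dynamic light scattering in a cuvette prechilled to 5 °C. Sizes below about 10 nm indicate dissolved chains. Sizes of hundreds of nanometers or more call for additional cold buffer and further sonication, with the added volume included in the concentration calculation.

The evidence comes from a narrow range of constructs, and laboratories do not all agree. Verify the treatment on one vial before adopting it.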